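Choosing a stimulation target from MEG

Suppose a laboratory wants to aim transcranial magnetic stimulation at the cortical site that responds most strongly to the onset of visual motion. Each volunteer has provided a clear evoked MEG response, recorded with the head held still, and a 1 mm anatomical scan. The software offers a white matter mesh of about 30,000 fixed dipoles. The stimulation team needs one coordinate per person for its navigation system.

Evoked fields arise when aligned pyramidal cells carry current together along cortical columns. The sensor pattern depends on both position and direction, so an inversion given the wrong direction may compensate by moving the peak. Targets can differ by roughly a centimeter between orientation models.

Columns need not follow white-surface normals. Refining those normals, by patch averaging or using the dense mesh, alters them by some 10°, short of the 15° or so that MEG can distinguish. White-to-pial link vectors alter them by some 25° and generally improve fit.

Before exporting a target, therefore, build surfaces with paired vertices and preserve the pairs and triangles through decimation. Orient the dipole at white position w along (p − w)/‖p − w‖, where p is its pial counterpart. Rebuild the lead fields and invert under both links and normals. Prefer the link-vector peak when its free energy is more than 3 higher, and report the distance between the two peaks. Evidence remains sparse and concerns fit alone, so verify important targets with a functional MRI localizer.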